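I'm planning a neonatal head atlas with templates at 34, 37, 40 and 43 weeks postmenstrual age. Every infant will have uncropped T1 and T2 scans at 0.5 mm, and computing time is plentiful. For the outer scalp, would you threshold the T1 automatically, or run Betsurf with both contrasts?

Your second option assumes that additional evidence is at worst harmless. That fails whenever an unreliable measurement gets enough weight to move a reliable one. Here the indistinct scalp on T2 probably tugs the surface off the crisp T1 edge. Any distortion that recurs in the same place would survive averaging and enter your atlas as anatomy.

I would threshold. Adding T2 can raise Betsurf's 95th-percentile scalp error roughly two and a half times, and the penalty spans all four of your ages. Thresholding matches T1-only Betsurf on average while making much smaller extreme errors, though the evidence is limited and sizes may vary by scanner.

Use Otsu's threshold, fill the head in three planes, and keep a boundary one voxel thick. Then trace three infants per template, with T1-only Betsurf as your comparator, and plot each infant's mean, 95th-percentile and maximum error against age.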